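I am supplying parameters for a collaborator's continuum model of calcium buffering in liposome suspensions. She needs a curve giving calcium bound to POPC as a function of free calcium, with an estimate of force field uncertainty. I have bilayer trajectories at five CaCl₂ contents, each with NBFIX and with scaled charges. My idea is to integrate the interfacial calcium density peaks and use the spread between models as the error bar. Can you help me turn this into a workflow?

Integrating those peaks would label hydrated ions as bound and could make your error bar far too narrow. NBFIX discourages calcium from touching lipid oxygens but still lets it occupy the headgroup region, so similar areas can accompany very different binding.

Build her curve from contacts instead:

1. Locate the first Ca–O radial distribution minimum in each model, expected around 0.325 nm.
2. Count each ion once per frame if it lies that close to any phosphate or ester carbonyl oxygen.
3. Calculate coverage = mean count / lipids in both leaflets.
4. Calculate free calcium = 55.5 M × ions / waters, using the solvent most distant from the membrane.
5. Supply coverage against free calcium separately for each model, provided ions exchange repeatedly.

Include an experimental isotherm, because the models may not bracket it. Scaled charges tend to fall slightly low and NBFIX well below. If she also needs diffuse-layer accumulation, provide a surface excess separately. Liposomes containing phosphatidylserine need new curves that include carboxylate oxygens, as the difference between models may vanish or reverse.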